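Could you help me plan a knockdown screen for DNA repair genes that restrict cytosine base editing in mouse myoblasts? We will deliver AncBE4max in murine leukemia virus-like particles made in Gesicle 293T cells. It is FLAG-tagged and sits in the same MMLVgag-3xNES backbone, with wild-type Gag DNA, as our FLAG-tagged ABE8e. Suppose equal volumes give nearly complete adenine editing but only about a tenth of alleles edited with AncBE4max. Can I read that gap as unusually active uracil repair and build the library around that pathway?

That gap would not yet justify the library, because equal volumes need not contain equal amounts of editor. For your fusion in these producer cells, the native Gag coding sequence limits editor supply. You could end up screening repair genes to explain what is partly a protein shortage.

1. Make both particle types in parallel. For each T75 flask seeded with 5 × 10^6 cells, use 400 ng VSV-G, 3,375 ng Gag-Pol helper, 1,125 ng fusion and 4,400 ng guide plasmid.

2. Blot for FLAG and p30, or measure both by ELISA, and calculate editor per p30. This step matters most for your interpretation. If p30 itself is low, fix production before going further.

3. If editor per p30 is low, human-codon-optimize Gag in the AncBE4max fusion and keep the helper unchanged. Expect roughly twice the editor content and better editing in culture, severalfold at best. Other limits may remain.

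4. Compare recoded and native versions in the myoblasts, using independent preparations, several sites and doses below saturation. Recoding may improve loading or produce more editor-bearing particles, so match by p30 if you need to distinguish better particles from more particles.

5. If content was similar to begin with, or editing stays poor after recoding, deliver the editor and guide by plasmid or mRNA and confirm expression. Good editing by that route points to cargo release, guide loading or a need for more editor or longer exposure.

6. If editing is poor despite confirmed expression, check that the target cytosines lie in the editing window and in a context the deaminase accepts. Recoding cannot correct either mismatch, since the protein stays the same.

Hold the library order for now. Go ahead with it if editing remains poor with a well-expressed editor at suitable targets.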